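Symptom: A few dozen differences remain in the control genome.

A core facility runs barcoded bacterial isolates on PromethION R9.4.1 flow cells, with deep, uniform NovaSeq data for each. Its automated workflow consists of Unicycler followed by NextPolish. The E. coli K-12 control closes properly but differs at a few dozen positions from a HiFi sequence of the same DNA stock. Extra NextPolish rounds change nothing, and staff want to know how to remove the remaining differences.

Short reads cannot be placed reliably within long, nearly identical repeats, whereas long reads can span them. Errors in hybrid assemblies are concentrated in such regions, which probably explains why additional short-read rounds stall.

To fix this, insert a single medaka pass directly after Unicycler, using the PromethION R9.4.1 model for your basecaller. Feed its output to NextPolish for four rounds, with no Racon in between.

Move any accuracy checkpoint to the end of the workflow. Straight after medaka, the control may show thousands of differences, and an automatic check would reject a useful step. These are mainly homopolymer indels, which NextPolish removes well, so expect a final count in single figures. POLCA is a suitable replacement, but Pilon and ntEdit leave too much of the damage behind.

Gains are not established for every species or software version. Confirm yours by aligning the finished controls from both workflows to reliable regions of the HiFi sequence with MUMmer. Review any barcode with thin or patchy NovaSeq coverage separately, since surviving indels could cancel the improvement.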